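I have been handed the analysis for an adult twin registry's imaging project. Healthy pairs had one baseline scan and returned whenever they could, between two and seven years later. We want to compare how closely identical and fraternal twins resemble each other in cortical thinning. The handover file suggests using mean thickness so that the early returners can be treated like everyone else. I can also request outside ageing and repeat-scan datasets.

I doubt the mean can rescue those short intervals. Pooling regions shrinks true slope differences about as much as noise, so I expect middling or slightly better reliability. Independent errors will then dilute the twin correlations and masquerade as unshared environment.

The intervals worry me most. With two scans, T is half the squared gap, so it runs from 2 to 24.5. My early returners have about twelve times the slope error variance of the latest ones.

I will process everything longitudinally. From comparable adults with at least four scans over more than four years, I will remove nonlinear age, sex and scanner effects and take the variance of percent-per-year slopes as S. Halving the variance of percentage differences between rescans days to weeks apart gives me E. Each twin's reliability is then S/(S + E/T), assuming linear thinning and independent errors.

My twin model should include E/T as each person's error variance. I will rerun it with S and E from several cohorts before preferring any measure, because rankings seldom carry over well.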